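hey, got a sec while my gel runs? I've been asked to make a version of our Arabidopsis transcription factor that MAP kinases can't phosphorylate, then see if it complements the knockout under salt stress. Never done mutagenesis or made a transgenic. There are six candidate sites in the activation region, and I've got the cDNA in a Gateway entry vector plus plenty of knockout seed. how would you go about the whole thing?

Sure! I'd have the six-alanine version synthesised and compare it with wild type in the knockout. Allow eight to ten months, and first confirm that your knockout has a clear salt phenotype.

- Check that each site is a serine or threonine followed by proline. Order the mutant in an entry vector, with the stop codon removed for a C-terminal tag.
- Recombine both versions into a GFP binary vector carrying about 2 kb of native promoter, since 35S can mask differences. Choose a selection marker the knockout lacks, and sequence both plasmids.
- Transform Agrobacterium GV3101 and dip flowering plants in 5% sucrose with 0.02 to 0.05% Silwet L-77.
- Select about 20 T1 plants each, keep lines segregating 3:1 in T2, and take three with comparable protein levels to homozygous T3.
- Move five-day-old seedlings onto half-strength MS with 0, 100 or 150 mM NaCl, alongside knockout and wild type. Measure new root growth after a week.

Six changes can damage an activation region regardless of phosphorylation, so compare both proteins in a protoplast reporter assay, with and without MAP kinase activation. Normal basal activity with a lost boost is what you're hoping for. If it's dead in both, try smaller subsets. A Phos-tag blot after salt treatment will check that phosphorylation is lost.

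Sow the knockout today, as it needs five or six weeks before dipping.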